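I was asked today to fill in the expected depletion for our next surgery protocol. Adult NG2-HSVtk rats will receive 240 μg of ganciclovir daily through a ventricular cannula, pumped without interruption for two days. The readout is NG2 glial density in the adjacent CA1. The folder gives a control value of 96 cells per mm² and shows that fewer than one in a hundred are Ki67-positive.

With so little division, I'm tempted to hedge at 70% loss. But Ki67 describes undisturbed tissue. Once killing starts, survivors divide to fill the gaps and become vulnerable themselves, apparently almost all within two days.

I'll therefore enter about 85% loss after one day and over 99% after two. That leaves 96 × 0.01, or at most about one cell per mm², whereas my hedge would leave 29. Other labs report mixed outcomes, so I'll check pilot sections against vehicle, scoring cells that carry both NG2 and Olig2.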